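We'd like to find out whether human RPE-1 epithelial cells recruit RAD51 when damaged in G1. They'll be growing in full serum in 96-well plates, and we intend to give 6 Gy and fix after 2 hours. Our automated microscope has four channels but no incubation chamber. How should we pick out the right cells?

Whatever stain you choose, you'll be identifying cells later than you treated them. Sorting after the fact mixes those that were always in a class with those that arrived recently, bringing their injuries along. Here the arrivals would be daughters of irradiated G2 or mitotic cells, which a short EdU label misses. They probably inflate G1 RAD51 counts in fibroblasts, so I'd suspect the same in your line.

You therefore need wells with mitosis blocked, as well as a gate. Titrate nocodazole around 50 ng/mL to the lowest level at which shams collect mitoses but show no anaphases or telophases. Add it or vehicle to sham and irradiated wells an hour beforehand, with EdU, and leave both until fixation. Select 2N, EdU-negative interphase nuclei, and check that the drug spares S/G2 foci. Count as evidence of G1 recruitment only the excess over sham that remains in the blocked wells.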